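Within half an hour of meeting the cytokine IL-13, a B cell phosphorylates the signalling protein STAT6. Some donors, however, make much of a shortened receptor that fires this signal while suppressing later responses, so phosphorylation overrates them. Evidence that a process has started cannot certify its remaining steps.

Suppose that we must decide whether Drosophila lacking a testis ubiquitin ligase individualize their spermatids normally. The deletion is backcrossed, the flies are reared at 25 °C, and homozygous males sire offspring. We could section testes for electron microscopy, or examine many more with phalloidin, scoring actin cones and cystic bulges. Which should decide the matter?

Staining would show work under way, and work can proceed without succeeding. Like phosphorylated STAT6, travelling cones precede the outcome, which here is a wrapped spermatid stripped of cytoplasm. For B cells a later response solves the problem, but fertility won't do so here, because good cysts supply sperm while their neighbours fail. We could wrongly dismiss the ligase.

Choose electron microscopy. Fertile males with coordinated cones and large bulges can fail in about half their cysts, though how commonly is unknown. Cross-section testes from several mutant and control males aged two to four days, and select central, mature cysts with dark major mitochondrial derivatives. Score whether all 64 spermatids have their own membranes, and then, separately, whether their cytoplasm has been removed.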